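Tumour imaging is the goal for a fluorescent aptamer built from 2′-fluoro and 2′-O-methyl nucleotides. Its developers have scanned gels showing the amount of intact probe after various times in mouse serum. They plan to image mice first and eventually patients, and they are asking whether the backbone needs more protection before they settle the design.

Each protected linkage still has a small chance of being cleaved. A probe stays whole only if every linkage survives, so the individual rates add to a total k, and the intact signal follows exp(−kt). Its half-life is 0.693/k.

Every term in that sum depends on the nucleases present. The mouse curve consequently cannot supply a human half-life. Nor can one human pool with a pass mark, since human sera themselves can give values over ten times apart.

However, raising nuclease activity scales the rates of chemically similar molecules roughly together. Dividing their half-lives within a serum removes much of that shared factor, and choosing a clinically proven denominator gives the result meaning.

Accordingly, run the probe beside PEG-matched pegaptanib oligonucleotide in mouse serum and three or more individual human sera, avoiding heat inactivation. Use identical conditions at 37 °C, with samples spanning minutes to 24 hours, and list each ratio. Add protection if the probe repeatedly trails in the fastest-degrading human serum. Evidence for this criterion is sparse, so confirm small differences, and measure blood clearance separately in animals.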